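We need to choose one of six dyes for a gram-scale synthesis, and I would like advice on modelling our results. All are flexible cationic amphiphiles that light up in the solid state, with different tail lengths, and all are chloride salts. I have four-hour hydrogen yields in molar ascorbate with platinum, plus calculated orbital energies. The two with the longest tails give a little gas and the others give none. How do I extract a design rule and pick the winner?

Most people would regress hydrogen yield against orbital energy or tail length. That could merely model which dyes happened to aggregate. These molecules become reactive when packing restrains them, but chloride promotes packing weakly and molar ascorbate can dissolve them, however salty the medium is.

Remeasure before fitting anything. For each dye, raise sodium iodide stepwise in the reaction medium, record fluorescence quantum yield, and choose a concentration on the plateau where microscopy shows particles. Around 25 mM is a reasonable first guess. Iodide is charge-diffuse, joins the aggregate and leaves platinum able to evolve hydrogen.

Prepare all six by rapid salt addition with the same temperature history. Heating and slow cooling can cut activity by about an order of magnitude, enough to scramble your ranking. Those numbers derive from a single dye family, so try both preparations on your leading candidate.

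Include matched vials given water instead of salt, and test the solid and filtrate after reaction to confirm that the particles are responsible. Then rank by replicated hydrogen rates. Brightness cannot stand in for them, because surface area probably contributes too.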